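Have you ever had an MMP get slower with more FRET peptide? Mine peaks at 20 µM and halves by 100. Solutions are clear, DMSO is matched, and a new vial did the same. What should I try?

The likeliest cause is the inner filter effect, where the peptide absorbs excitation or emission light. It is common above about 20 µM with Mca/Dnp substrates.

1. Add a fixed amount of free fluorophore or cleaved product to each substrate concentration without enzyme. If the added signal shrinks as substrate rises, the loss is optical.
2. Divide each rate by the fraction of signal recovered. If the correction exceeds about twofold, shorten the light path with smaller well volumes or a microcuvette.
3. If corrected rates still fall, confirm by HPLC before fitting substrate inhibition. Including 0.05% Brij-35 helps limit aggregation, which can occur in clear solutions.

For routine assays, stay at 10 µM or less. Working well below Km also gives you kcat/Km without needing saturation.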